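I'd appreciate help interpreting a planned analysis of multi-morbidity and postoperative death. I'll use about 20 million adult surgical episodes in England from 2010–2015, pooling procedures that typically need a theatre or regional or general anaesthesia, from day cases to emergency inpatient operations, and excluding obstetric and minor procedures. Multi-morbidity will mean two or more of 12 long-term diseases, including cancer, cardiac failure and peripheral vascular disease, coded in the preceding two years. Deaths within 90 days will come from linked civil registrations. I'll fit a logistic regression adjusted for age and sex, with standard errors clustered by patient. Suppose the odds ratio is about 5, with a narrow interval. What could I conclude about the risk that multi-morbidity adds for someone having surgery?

The readout responds to death from any cause within 90 days, so it combines the hazards of the operation, the illness prompting it and the patient's background condition. Adjusting for age and sex does not separate these.

If multi-morbidity added nothing for a given operation and indication, the odds ratio could still exceed one. Cancer and peripheral vascular disease both count towards the exposure and lead to major resections, bypasses and amputations, while healthier patients more often have day surgery. Mortality across these procedures differs by tens to hundreds of times. As a rough illustration, suppose high-risk operations carry 8% mortality and the rest 0.4%. If they make up 30% of surgery in multi-morbid patients and 10% in others of the same age, mortality would be 2.7% versus 1.2%. Procedure mix could therefore plausibly double the ratio, although producing all of it would require much sharper separation. Neither clustering nor 20 million episodes removes this bias.

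People with cancer or cardiac failure also die more often without surgery, so even a like-for-like excess would not all be caused by operating.

The supportable conclusion is that multi-morbid surgical patients have about five times the odds of 90-day death of others of the same age and sex, across the operations each group receives. The added risk for someone facing a particular operation is probably real but smaller on average. Estimating it requires adjustment for procedure, urgency and indication, with absolute risks reported separately for elective and emergency procedure groups.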